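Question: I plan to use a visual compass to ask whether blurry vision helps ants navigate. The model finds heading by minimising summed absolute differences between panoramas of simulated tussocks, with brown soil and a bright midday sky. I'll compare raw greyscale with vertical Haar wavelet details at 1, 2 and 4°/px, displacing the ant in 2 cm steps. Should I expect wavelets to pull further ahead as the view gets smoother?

Best answer: Look first at what else separates your two models. One retains a big, intense, featureless region, and the other drops it as a side effect. A score that adds up differences is steered by the largest ones, useful or not, so any transformation that happens to remove misleading contrast will look clever.

Your featureless region is the sky, where Haar details are zero. The raw model keeps it, and is probably driven to line up the outlines of the closest tussocks, which move most when the ant steps aside. Wavelets may therefore win, and you could mistake the benefit of losing the sky for a benefit of blur.

Against a fair baseline, I wouldn't expect your trend. A bright sky handicaps raw greyscale, and pixels with the sky zeroed can match edges and overtake wavelets at 1°/px. As far as the limited simulation evidence goes, wavelets gain from sharpness: at 0.5°/px, distant, stable vegetation gives strong fine-scale coefficients, which downsampling erases.

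So add 0.5°/px to your series, and add a model with sky pixels set to zero in both views and all other intensities kept. Make that your main baseline, after checking that it lowers the contrast at the skyline. Sum coefficient magnitudes down each column to see which plants carry the weight, and credit wavelets only at resolutions where they beat the sky-adjusted model.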